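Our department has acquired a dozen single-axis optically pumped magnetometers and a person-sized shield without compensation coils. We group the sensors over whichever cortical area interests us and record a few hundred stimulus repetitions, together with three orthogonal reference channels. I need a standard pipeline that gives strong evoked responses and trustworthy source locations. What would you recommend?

Each channel records the brain's field plus environmental fields that penetrate the shield, all projected onto its sensing axis. References sample the environment elsewhere, so regression can leave a large, nearly uniform remainder. Removing that also removes some brain signal, which means that choosing the pipeline with the strongest response may select the noisier one.

Build two branches sharing the same filtering, good channels, reference regression and trials. In your provisional default, add first-order homogeneous field correction: with the unit sensing directions in an n × 3 matrix N, apply I − N pinv(N) to the measurements and the forward model. Estimate covariances afterwards and use rank n − 3. Be prepared to lose about half the sensor amplitude.

Score both branches, at sensors and sources, by the absolute difference between peak and baseline means over the baseline standard deviation. Make the correction standard if scores improve across participants and locations remain credible. Experience with it is limited, so test with your own inverse method. Beamformers already suppress interference and may gain nothing.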